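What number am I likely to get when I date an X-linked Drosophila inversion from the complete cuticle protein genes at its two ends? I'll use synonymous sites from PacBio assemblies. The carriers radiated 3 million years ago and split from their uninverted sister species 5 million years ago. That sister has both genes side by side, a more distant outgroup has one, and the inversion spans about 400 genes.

**Best answer:** Ask whether the things you are comparing existed before the event you care about. Differences accumulate from the time two sequences are copied, and moving them later doesn't reset the count. Their divergence therefore includes whatever history they had before the move.

The adjacent pair in the sister species is strong evidence that your genes are older than the inversion. With T = K/(2r) and r of about 0.011 per site per million years, expect K of roughly 0.11 or more, giving at least 5 million years. It could be far more, and nothing here says how much. Gene conversion could also make the copies look younger. Taken literally, an old date would put the inversion in the ancestor of a species that lacks it.

Your inversion appears to have broken between tandem duplicates, carrying one away and reversing it. Against the single-copy outgroup alone, that looks just like duplication by staggered breaks. Such breakpoints are common enough that preferring one event to two is unsafe.

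Report the inversion as about 3 to 5 million years old, from the species that share it. Build a gene tree with the sister's two copies, nearby family members and the outgroup gene. Each breakpoint copy should group with one of the sister's copies. Then show T separately as the duplication's date, which gives only an approximate maximum for the inversion.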